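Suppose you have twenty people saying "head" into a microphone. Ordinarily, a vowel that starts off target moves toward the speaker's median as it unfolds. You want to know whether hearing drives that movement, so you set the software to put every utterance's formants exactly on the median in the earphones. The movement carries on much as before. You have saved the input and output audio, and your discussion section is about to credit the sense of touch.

Measure what reached their ears first. Run both recordings through an independent offline tracker, early in the vowel and at its middle. For each speaker and window, divide average heard distance from the baseline median by average produced distance, both in cents. You asked for zero, but you might find about half, because imperfect estimates and filters leave errors comparable to natural deviations. That figure rests on one implementation, so get your own. Unless heard deviation was negligible from early on, conclude only that partial attenuation did not detectably change the movement.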